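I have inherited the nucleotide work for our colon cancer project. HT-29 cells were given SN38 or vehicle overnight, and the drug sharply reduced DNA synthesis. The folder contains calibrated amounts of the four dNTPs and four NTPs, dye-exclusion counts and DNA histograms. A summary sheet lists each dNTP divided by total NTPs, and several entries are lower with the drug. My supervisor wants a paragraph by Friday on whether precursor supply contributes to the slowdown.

What should I have expected? SN38 acts on topoisomerase I. If ribonucleotide reductase keeps working while forks slow, unused dNTPs ought to build up. Reports disagree about which ones do, and the pattern may not hold in our line, so I need to inspect each.

Those low entries could come entirely from the denominator. DNA-damaging drugs can double or triple NTPs in cancer cells, and a doubling would make an unchanged dNTP look halved.

My first calculation will therefore be summed NTPs divided by the number of dye-excluding cells extracted. If that is steady across groups, the summary sheet is usable. If it moves either way, I will divide each dNTP by the intact count and compare drug with vehicle on that basis. Raw amounts belong in the report, but they cannot settle this, since dead cells lose their nucleotides.

I will suggest restricted supply only if several dNTPs remain markedly low. Before writing, I will also check the histograms for early S phase enrichment and request a shorter, milder exposure to limit death.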